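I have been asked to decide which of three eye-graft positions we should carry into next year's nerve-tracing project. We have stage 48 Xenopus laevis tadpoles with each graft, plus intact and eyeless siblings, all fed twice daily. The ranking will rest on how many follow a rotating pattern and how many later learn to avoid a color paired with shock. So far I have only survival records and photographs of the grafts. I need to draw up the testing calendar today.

The ranking is only as good as the following scores, so what does a tadpole need in order to score? It has to see, and it has to swim. Ours will be full, and full tadpoles often sit still.

Fraction following = fraction scorable × fraction of scorable animals following.

If half of a group sits still, its score halves, and I could reject our best graft. Excluding those animals would waste surgeries and leave tiny samples. So I need about 24 hours without food before the pattern test, even though training needs fed animals.

On Monday at ten, I will end the last meal and move all five groups into clean medium, since they would otherwise keep filtering leftovers. I will label the tanks so that nobody gives the evening or Tuesday morning feed.

On Tuesday at ten, I will put three to five animals in each 15 cm dish, without food, over triangles circling near the rim at about 18 degrees per second. After 15 minutes, I will record each as clockwise, counterclockwise or other, meaning still, crossing the center or colliding. Then I will reverse the rotation, score after another 15 minutes, and average the two following fractions. Food goes back immediately.

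Training can start on Thursday, although two days of recovery is only a reasonable guess. I will feed directly beforehand and keep food in every arena, because hungry tadpoles fail to learn.

Before ranking anything, I will check the controls. Most intact animals should follow, while somewhat under half of the eyeless ones will match by chance. If intact animals score poorly, I will count the motionless ones and look for stray food.

These feeding rules rest on experience, and the best fast length is unknown. This week I will try 24 hours on spare siblings to confirm that most swim and stay healthy.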